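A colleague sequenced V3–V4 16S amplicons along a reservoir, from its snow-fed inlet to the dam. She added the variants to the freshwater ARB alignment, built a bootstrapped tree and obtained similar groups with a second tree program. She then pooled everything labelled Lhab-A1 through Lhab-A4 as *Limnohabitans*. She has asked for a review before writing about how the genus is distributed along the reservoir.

The pooled total may overcount *Limnohabitans*. Lhab-A2 seems to include relatives of *Polaromonas*, and the membership of Lhab-A4 is unresolved. Her two programs and bootstraps all used one alignment, whose small errors could outweigh the few differences between these genera.

Above all, she should realign the references too. She needs representatives from across each tribe and almost complete sequences from cultured *Limnohabitans*, *Polaromonas*, *Rhodoferax*, *Curvibacter* and all other adjacent genera. After removing gaps, she should run these and her variants through MAFFT together, select a model, and build likelihood and Bayesian trees.

She should compare old and new alignments, both untrimmed and cut to V3–V4, keeping groups that hold at both lengths in the new one. If Lhab-A2 divides, each variant follows its own branch. Where her reads cover them, the R-BT065 and Rho-BAL47 targets should be present in its *Limnohabitans* branch and absent from the other.

Doubtful variants should remain Comamonadaceae with their tribe labels. Snowmelt makes *Polaromonas* relatives plausible at the inlet, but location cannot identify them.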